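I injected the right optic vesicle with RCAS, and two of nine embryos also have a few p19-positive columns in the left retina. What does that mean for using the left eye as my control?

The left eye is still a useful control, but you need to verify it in each embryo. Those columns may well be real infection: the optic vesicles share a lumen with the forebrain, so inoculum can cross, and each infected progenitor produces a radial clone. But endogenous Gag can form similar small columns, even in SPF embryos. It varies within a flock, so a negative uninjected embryo can't exclude it, and p27 won't help because it is co-expressed with p19.

1. Stain sections throughout both eyes of all nine embryos, alongside uninjected ones, since sparse columns are easily missed. Check columns in both eyes with an antiserum or gp85 in situ probe specific to your vector's envelope subgroup (A to D, as endogenous loci are E). If infected right retina labels but the left columns don't, they are probably endogenous and that eye remains a valid control.
2. Use the uninfected left eyes for your main paired comparison and report any infected ones separately. Fix that exclusion rule before scoring phenotypes.
3. For a cell-autonomous effect, uninfected regions of infected left retinas remain informative. For a secreted product or a whole-eye measure such as size, exclude those eyes. Any contamination would usually shrink the difference between sides.
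4. Add embryos injected with RCAS-GFP or RCAS-AP at a matched titre, because even a clean left eye doesn't control for injection or infection.

If it is crossover, next time inject a smaller volume slowly with Fast Green, aiming laterally into the vesicle, and note any embryo in which dye crosses the midline. If crossover remains troublesome and your timing allows, inject subretinally once the optic cup has formed, around stages 17 to 18. If you need earlier expression, electroporate the proviral plasmid into the right vesicle, though later spread remains possible.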